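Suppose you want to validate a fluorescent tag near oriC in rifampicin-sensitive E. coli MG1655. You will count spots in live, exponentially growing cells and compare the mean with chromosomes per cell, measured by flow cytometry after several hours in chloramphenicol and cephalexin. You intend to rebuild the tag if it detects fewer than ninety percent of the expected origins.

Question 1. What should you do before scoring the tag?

Test the reference count with both rifampicin and chloramphenicol. Divide two or three cultures of the tagged strain between 300 µg/ml rifampicin and 200 µg/ml chloramphenicol, with 36 µg/ml cephalexin throughout. Incubate for at least four hours at 37 °C, confirm completion, and compare mean chromosome numbers. How well the drugs agree differs by laboratory, so a borrowed correction will not do.

Question 2. Why is a sharply peaked chloramphenicol histogram insufficient?

Peaks show that replication ended without showing when initiation ceased. Chloramphenicol can yield roughly a quarter more chromosomes than rifampicin, probably because origins keep firing for longer. A tag that matched the rifampicin count could then score about eighty percent and fail.

Question 3. How should you judge the tag?

If the drugs agree within replicate variation, use either count. Otherwise, adopt one that gives complete replication, normally rifampicin, and name it. Rifampicin could itself read low, so obtain an independent value, such as oriC copies by digital PCR from a counted number of untreated cells, corrected for recovery. Rebuild the tag only if it also falls short of that value.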